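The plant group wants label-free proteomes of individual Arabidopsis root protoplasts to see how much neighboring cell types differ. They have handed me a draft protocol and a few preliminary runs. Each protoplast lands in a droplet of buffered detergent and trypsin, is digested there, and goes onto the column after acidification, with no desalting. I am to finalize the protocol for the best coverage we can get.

Nothing in this draft reduces disulfides. I understand leaving out the usual reduction and alkylation, since extra handling brings losses, contamination and side reactions. But cysteines that stay linked or become oxidized take their peptides out of the results.

The key change is to put dithiothreitol (DTT) in the master mix and still leave out the alkylating agent. DTT keeps the thiols reduced during digestion, and acid protects them afterward. My plan is as follows.

1. I'll make fresh mix with 100 mM TEAB at pH 8.5, 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. The second protease reduces missed cleavages, and keeping detergent low limits buildup in the LC.
2. I'll sort each protoplast into 1 µL, using automated dispensing and incubation if available.
3. I'll digest for two hours at 50 °C, guarding against evaporation.
4. I'll promptly add 3 µL of 0.5% TFA to reach about pH 2, keep the plate cold and inject from the wells.
5. I'll search with unmodified cysteine. Leaving fixed carbamidomethylation on would hide the very peptides I recovered.

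These amounts are starting points. The benefit varies between laboratories, and I can't assume that experience with human cells transfers to plants. I'll therefore put size-matched protoplasts into 0, 0.5, 1 and 2 mM DTT on one plate, randomize injections, and search without match-between-runs or multi-cell references. I want the lowest concentration at which cysteine precursors level off without fewer total identifications or more missed cleavages.

If none appear, I'll inspect the search settings and then the age of the DTT. If they fade along the queue, I'll check pH and waiting time. I won't count on long-term storage, and if the group later wants these peptides back at neutral or basic pH, we will need to alkylate.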